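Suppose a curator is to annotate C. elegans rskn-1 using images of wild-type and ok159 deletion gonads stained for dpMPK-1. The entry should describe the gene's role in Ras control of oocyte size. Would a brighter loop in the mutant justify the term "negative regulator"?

The antibody binds phosphorylated MPK-1, so brightness reports that molecule's local abundance. Oocyte size is a separate quantity. Images therefore support only statements about staining, region by region.

Now derive a functional test. Removing an inhibitor should worsen activated Ras and relieve weak ERK, so compare let-60(ga89ts) and mpk-1(ga111ts), with and without the deletion, at 20 °C and 25 °C. Both predictions fail: the deletion suppresses small Ras oocytes at 25 °C and enlarges weak ERK oocytes at 20 °C.

Annotate those interactions and the loop staining separately, and omit "negative regulator" for oocyte size.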